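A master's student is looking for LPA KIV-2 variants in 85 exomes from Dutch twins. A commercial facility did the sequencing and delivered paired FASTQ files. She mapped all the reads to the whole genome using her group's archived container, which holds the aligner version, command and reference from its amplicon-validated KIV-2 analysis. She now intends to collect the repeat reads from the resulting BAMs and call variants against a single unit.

**When would BAMs need remapping before extraction?**
They need it when they come from an unvalidated alignment pipeline. That first alignment determines which reads are extracted, and realignment to one unit cannot repair the selection.

**Does that apply to her files?**
It does not. The facility supplied only reads, and she aligned them all with the validated pipeline herself.

**What should she do next?**
She should proceed as planned, extracting within strict boundaries suited to each sample's subtype, keeping multimappers, realigning to one unit and calling down to about 1%.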